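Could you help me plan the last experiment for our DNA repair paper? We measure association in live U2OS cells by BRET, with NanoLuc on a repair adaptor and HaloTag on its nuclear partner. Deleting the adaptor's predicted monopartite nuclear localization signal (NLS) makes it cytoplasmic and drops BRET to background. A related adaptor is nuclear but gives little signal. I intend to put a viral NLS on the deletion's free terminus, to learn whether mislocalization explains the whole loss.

Even a full recovery of BRET would not answer that. The viral signal resembles the one you deleted and might take its place in the complex, however far away you put it. You need an adaptor that has an altered motif but still uses that motif to enter the nucleus.

1. Line up your motif with the four-residue core of a classical monopartite NLS. Importin relies on the basic first, second and fourth residues and cares least about the third. Should the signal prove bipartite or nonclassical, map its tolerant positions first.
2. Build two full-length mutants at the third position only, with no extra NLS. This is the essential step. Use alanine in one and a milder change in the other, preferably the third residue from the related adaptor's NLS.
3. Image both mutants to verify that they are nuclear. A plate reader cannot distinguish failed import from failed association.
4. Measure BRET beside wild type and the deletion at comparable donor and acceptor levels. Confirm any loss by co-immunoprecipitation, since energy transfer also depends on geometry.
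5. Convert the related adaptor's own NLS into your motif, verify that its localization is unchanged, and look for increased association. Try each candidate site, because a nearby folded domain could block access. A gain strengthens your case, while no gain says little.

A mutant that remains nuclear but loses association implicates the motif beyond import, even if your viral fusion rescues. If both mutants behave normally, you know only that position three accepts those residues, since the basic ones could serve both purposes. With rescue data alone, describe the binding role as unresolved.

The support for this approach is narrow, resting on qualitative co-IP, and substitution by the added signal has not been demonstrated. Running your fusion beside the point mutants will show whether they disagree for your protein. Neither result establishes direct contact or importance for repair in the organism.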